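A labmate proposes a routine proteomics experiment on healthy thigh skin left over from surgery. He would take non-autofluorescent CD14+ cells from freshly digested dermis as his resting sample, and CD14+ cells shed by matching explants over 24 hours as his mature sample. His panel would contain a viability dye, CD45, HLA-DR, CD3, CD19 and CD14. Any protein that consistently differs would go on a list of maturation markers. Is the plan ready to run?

The panel needs CD1c first. Digested CD14+ cells include a CD1c+ dendritic-like subset and a CD1c− macrophage-like subset, whereas the day's emigrants can consist almost wholly of the former. His list could then describe two cell types, and more donors would only make that error look convincing.

I would use this procedure, which is serviceable but has not been shown to be superior. He should expect few cells.

1. Incubate the skin overnight at 4 °C in 0.14 U/ml dispase and peel off the epidermis.
2. Give one dermal portion 200 U/ml type IV collagenase with 100 U/ml DNase I for 120 minutes at 37 °C, making sure that his markers survive the enzymes.
3. Keep another for 24 hours in RPMI containing 10% FCS, 50 U/ml DNase I and 25 µg/ml gentamicin, then gather the released cells.
4. Add XCR1 to the panel too, and take live CD45+HLA-DR+CD3−CD19− cells that are neither autofluorescent nor XCR1+.
5. Run a CD1c fluorescence-minus-one control for each preparation. Begin by accepting dim positives, because staining can slip a little in culture.
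6. Sort CD14+CD1c+ cells for both samples and hold on to the CD1c− cells.

Not every lab sees the same split, and there is little direct proof that the negatives are retained. Before booking the mass spectrometer, he should tally both subsets for two or three donors in the initial digest, the emigrant harvest with its adherent cells, and a digest of the spent explant. A shortfall of negatives or a surplus of positives calls for culturing each purified subset for 24 hours to look for death or conversion.

Matching the gates will still leave enzyme and culture effects mixed with maturation, so his hits will be candidates. If the emigrants are positive and the negatives are accounted for in the explant, he should go ahead with CD1c+ cells. If plenty of negatives come out, he should verify each subset with further markers and make two separate comparisons.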